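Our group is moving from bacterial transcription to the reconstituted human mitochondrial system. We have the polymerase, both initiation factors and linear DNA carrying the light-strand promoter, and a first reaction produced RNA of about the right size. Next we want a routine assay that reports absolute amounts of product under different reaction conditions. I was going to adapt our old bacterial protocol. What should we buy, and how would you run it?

Bacterial protocols commonly start RNA with a labeled dinucleotide, and that is a poor choice at this promoter. The first three transcribed bases are identical. A dinucleotide slips when offered that nucleotide, and it can attach the +4 base prematurely, probably by misaligning, to give a product that goes little further. The natural repair is a trimer spanning +2 to +4, so that a different base holds it in place. Unfortunately, that is the same dead-end molecule, and it primes poorly.

Buy the RNA trimer spanning +1 to +3 and place the label on its 5′ phosphate. Despite being a homopolymer, it is extended specifically and gives full-length transcripts efficiently. How much yield the alternatives lose is not established, and longer primers remain unvalidated.

First, verify its behavior yourself. Offer the repeated nucleotide alone, where a ladder would reveal slipping. Separately offer the +4 nucleotide, expecting a strong band one base longer. Then provide all four unlabeled NTPs and check the run-off size on a denaturing gel, because a single addition does not prove productive initiation. Repeat these tests whenever you change promoter or polymerase.

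Next, set the conditions. Begin with around 100 nM DNA carrying about 50 bp upstream of the start, plus POLRMT and TFB2M at 1 µM apiece. Increase primer until more makes no difference, and make sure it exceeds the RNA produced. Vary TFAM around 300 nM to find the peak, as high concentrations suppress transcription. Take a time course and work within its linear portion, normally 5–15 minutes.

Finally, quantify a gel on which the unused primer is still present. Run-off concentration equals total primer concentration times run-off counts divided by all counts in the lane. Unprimed transcripts are invisible to this calculation. Dividing by DNA concentration gives transcripts per template, which should be about 5–10 when the promoter is well activated.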